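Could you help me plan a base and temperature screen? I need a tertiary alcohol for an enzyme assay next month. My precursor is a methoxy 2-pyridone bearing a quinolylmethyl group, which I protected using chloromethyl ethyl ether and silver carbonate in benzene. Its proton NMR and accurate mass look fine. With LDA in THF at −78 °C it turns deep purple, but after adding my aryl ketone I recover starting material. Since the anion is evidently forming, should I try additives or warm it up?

Postpone the screen and record a carbon spectrum. Your conditions probably protected nitrogen, despite the silver rule, and that isomer can turn purple without giving any adduct. An NCH2O signal at 71–78 ppm, instead of OCH2O around 91, means you should remake the precursor. Omit silver and stir the parent pyridone with 2 equivalents of DIPEA and 3 of the carcinogenic chloromethyl ether in dry DMF, in a hood, for three hours at ambient temperature. Isolate and verify the O-ether, since precedent is slim, then retry your original LDA conditions.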